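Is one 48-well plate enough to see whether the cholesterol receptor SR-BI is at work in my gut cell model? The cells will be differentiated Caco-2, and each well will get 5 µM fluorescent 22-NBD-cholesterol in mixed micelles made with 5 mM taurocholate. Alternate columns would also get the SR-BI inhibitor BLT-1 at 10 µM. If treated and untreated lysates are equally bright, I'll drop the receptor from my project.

Change the probe to 21-methylpyrenyl-cholesterol. In Caco-2 cells fed those micelles, BLT-1 cuts its uptake by over half, while NBD uptake stays level however many plates you run. Equal NBD readings therefore cannot exclude SR-BI.

Labs get differing results with NBD: high doses of the transport inhibitor ezetimibe can lower its uptake in Caco-2 cells, as can SR-BI deletion in mouse macrophages. Test it with ezetimibe and SR-BI knockdown before treating it as a marker of passive entry.

Run your plate with the pyrene probe at 5 µM, reading washed, lysed cells at 330 nm excitation and 400 nm emission.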